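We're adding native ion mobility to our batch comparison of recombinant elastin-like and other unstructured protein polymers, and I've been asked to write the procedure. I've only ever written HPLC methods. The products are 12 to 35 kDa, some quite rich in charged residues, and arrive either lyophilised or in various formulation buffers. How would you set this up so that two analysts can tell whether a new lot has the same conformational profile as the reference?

Write it like a comparative HPLC method, with a reference run alongside, system suitability and limits set from measured precision. Compare both charge state and arrival time distributions, as a gas-phase fingerprint, since charged, unstructured chains can rearrange during electrospray.

1. Dissolve lyophilised lots cold for a fixed time. Exchange every sample, reference included, twice into the same batch of 100 mM ammonium acetate at pH 6.8, and dilute to 5 to 10 µM. Specify the buffer concentration tightly, because any salt, even ammonium acetate, screens attraction between oppositely charged regions and can shift such chains towards higher charge and extended shapes. Keep elastin-like products well below their transition temperature.
2. Fix the emitter size, spray voltage range (typically 0.8 to 1.2 kV), source temperature, gas pressures and mobility settings in a locked, gentle method.
3. Calibrate each session. Require compact ubiquitin 6+, with its cross section within about 2% of your established value.
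4. Run three independent preparations per lot with fresh tips, bracketed by single-use reference aliquots.
5. Confirm intact mass, then report average charge and the root mean square difference between normalised mobility profiles for three or four predefined charge states.
6. Set limits from both analysts running the reference over at least three days, plus several accepted lots. Confirm that a deliberately altered sample fails. Salt sensitivity depends on sequence, so during development also run the charge-rich references at 20 mM, and use that if it preserves compact forms you need to monitor.

Set an adduct limit too, because residual salt can mimic a lot difference. If profiles overlap too much to discriminate, add a collision energy ramp. Confirm failures by size exclusion, circular dichroism or cloud point before rejecting a lot.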